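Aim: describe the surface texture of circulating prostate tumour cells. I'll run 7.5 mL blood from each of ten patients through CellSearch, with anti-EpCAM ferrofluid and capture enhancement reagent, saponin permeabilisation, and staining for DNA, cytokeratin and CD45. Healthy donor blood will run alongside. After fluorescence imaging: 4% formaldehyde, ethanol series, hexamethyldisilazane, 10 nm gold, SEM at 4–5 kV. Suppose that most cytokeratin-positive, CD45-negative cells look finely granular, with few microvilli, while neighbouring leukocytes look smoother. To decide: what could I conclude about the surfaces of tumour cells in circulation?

Let's draw a tumour cell beside a leukocyte and follow both through preparation. They share the detergent, drying and gold, so it is tempting to assume that artefacts cancel. But anti-EpCAM ferrofluid binds selectively to the tumour cell, and the enhancement reagent deliberately aggregates more particles onto those already bound. Later dispersing the aggregates does not strip off the antibody-bound particles.

Now we compare sizes. The particles are roughly 100 to 200 nm across, similar to the width of a microvillus and much larger than our 10 nm gold coat. A layer of them would look finely granular and could obscure small projections. EpCAM-negative leukocytes would stay smoother, so we could get this very contrast from identical starting surfaces. Healthy donor blood cannot resolve that, because it lacks comparable EpCAM-positive cells.

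We also permeabilise with saponin before the final fixation, then dehydrate after formaldehyde alone, which preserves fine membrane structure poorly. That could remove or collapse microvilli. Leukocytes normally have ruffles and microvilli, so their smoothness is itself a warning of damage.

We can therefore describe only CellSearch-processed cells. The granularity is most likely bound ferrofluid, and the scarcity of microvilli cannot be assigned to cells in circulation. We should compare a prostate cell line untreated, with ferrofluid alone, with saponin alone and fully processed, checking for iron by X-ray microanalysis. For native patient cell surfaces, we need particle-free enrichment and glutaraldehyde fixation, with identification by surface markers without permeabilisation.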